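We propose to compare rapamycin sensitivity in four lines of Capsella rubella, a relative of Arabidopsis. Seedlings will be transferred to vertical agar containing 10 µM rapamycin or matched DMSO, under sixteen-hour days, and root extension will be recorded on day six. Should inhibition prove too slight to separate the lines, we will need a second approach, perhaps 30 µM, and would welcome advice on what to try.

This design lets a long time pass between applying a treatment and judging it. Differences that are clear early on can shrink during such a wait. In yeast held in meiotic arrest, some mutants regain their chromosome-pairing structures, probably by continuing to make DNA breaks, and so seem less defective than they are.

Your waiting period is the six days on agar. In Arabidopsis, inhibition by 10 µM rapamycin can be gone in one or two days, possibly because it precipitates. For Capsella this is only a suspicion, but it could make sensitive lines seem resistant, and 30 µM may merely add precipitate.

I would keep the dose, mark root tips every 24 hours from transfer, and divide each day's extension by that of the same line on DMSO that day. Include AZD-8055, a stable inhibitor of the same kinase, starting near 0.6 µM. If rapamycin alone fades, its ratios should start low and approach one while those for AZD-8055 stay down. In that case, compare all lines within the same early interval of inhibition.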